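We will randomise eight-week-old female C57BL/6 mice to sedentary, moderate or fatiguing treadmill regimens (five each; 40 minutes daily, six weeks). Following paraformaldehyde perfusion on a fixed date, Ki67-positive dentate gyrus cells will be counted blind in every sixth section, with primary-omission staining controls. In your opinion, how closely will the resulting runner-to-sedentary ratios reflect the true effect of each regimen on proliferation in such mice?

I start with what differs between the groups besides running. Age, sex, perfusion date and staining are shared. Counting every sixth section, or missing a constant fraction of Ki67-positive nuclei, scales all groups alike and cancels in the ratio. Ki67 is also endogenous, so I needn't worry about exercise changing the delivery of an injected label.

A fixed date does catch the females at different estrous stages, and with five per group those stages could be unevenly distributed. Would that matter? If one stage raised proliferation by a generous 30%, and one group had two extra mice in it, that group's mean would shift by roughly 12%. The estrous effect familiar from rats appears much weaker in C57BL/6 mice, so I expect less than that, and randomisation gives it no preferred direction. Fatiguing exercise might disrupt cycling, but any resulting change in proliferation would be part of that regimen's effect.

I also wonder about handling and treadmill stress, which would not cancel if sedentary mice simply stayed in their cages. Six weeks allows considerable habituation to handling, and the stress of forced running belongs to the regimens being tested. Placing controls on a stationary belt would cover the remainder. Keeping the interval from the last run equal, and interleaving the perfusions, would likewise keep acute effects comparable.

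I therefore expect the ratios to be fair estimates of each regimen's effect on the proliferating population at six weeks, with no substantial systematic distortion. Their main limit is precision. Assuming roughly 20% variation between mice, each ratio would have a standard error near 13% and a 95% interval of roughly 30% either way. A 1.5-fold to twofold change should show, whereas a small difference between the two regimens may not.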